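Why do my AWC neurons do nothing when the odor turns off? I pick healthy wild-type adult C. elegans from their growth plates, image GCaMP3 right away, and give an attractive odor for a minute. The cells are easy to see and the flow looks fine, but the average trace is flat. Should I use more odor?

More odor is unlikely to help. Recent feeding can effectively shut off this response, so a flat average is what you should expect from worms just picked off food. Starve them first on a plate without bacteria. Try 0, 15, 30, 60 and 120 minutes in separate animals, with buffer-only controls, and use the shortest wait that works reliably. Keep that time equal across groups, counting time on the microscope. Not every lab sees the same dependence, so confirm it by imaging fed and starved worms in one session.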